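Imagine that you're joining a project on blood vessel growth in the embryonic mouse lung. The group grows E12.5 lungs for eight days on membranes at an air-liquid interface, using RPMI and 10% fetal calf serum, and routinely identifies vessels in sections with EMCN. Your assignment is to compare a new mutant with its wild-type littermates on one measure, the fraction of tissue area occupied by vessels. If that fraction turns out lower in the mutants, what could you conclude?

Use the group's normal EMCN stain, and read a consistent reduction as less vascular area in the mutant explants. Let me explain why you can be that direct.

There is a time to distrust staining in cultured lungs. Keep them for six to eight days in these conditions, and the endothelial marker KDR no longer gives its in vivo pattern, even in a wild-type lung. The same goes for the mesothelial markers WT1 and ALDH1A2. We have pictures of this rather than measurements, and we don't know why it happens. If your conclusion depended on one of those three, you would need to validate it on control explants beside uncultured lungs before scoring a single mutant. For mesothelium, you might end up working in uncultured lungs altogether.

Now look at what you've been assigned. Your vessels are identified by EMCN, which still looks much as it does in vivo after this culture. It is already the group's routine stain, and you aren't asking anything about the pleural lining. The troublesome markers never enter your measurement.

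So do the ordinary experiment well. First, collect mutants and wild-type littermates from several litters and culture them together. Second, fix and section them the same way, taking sections at regular intervals through each lung. Third, stain both genotypes in one batch with your usual staining controls, and see that the wild types show their normal vascular network. Fourth, hide the genotypes and use the same imaging settings and threshold throughout. Fifth, divide EMCN-positive area by total tissue area, and combine the sections to get one value per embryo. Finally, compare the genotypes, taking litter into account and reporting the uncertainty in the difference.

You have no reason here to change markers or shorten the culture. Run the comparison as planned, and if the mutants are reliably lower, report a vascular phenotype in the explants.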